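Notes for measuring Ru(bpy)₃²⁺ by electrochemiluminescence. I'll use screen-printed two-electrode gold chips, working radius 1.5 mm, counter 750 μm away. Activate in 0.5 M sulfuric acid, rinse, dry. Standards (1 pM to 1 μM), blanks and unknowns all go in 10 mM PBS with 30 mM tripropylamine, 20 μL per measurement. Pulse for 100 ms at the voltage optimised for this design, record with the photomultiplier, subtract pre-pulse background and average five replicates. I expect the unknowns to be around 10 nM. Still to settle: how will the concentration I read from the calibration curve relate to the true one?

What I need is for an unknown to give the same light as a standard of equal concentration, so I'm looking for anything that treats them differently.

My first thought is the two-electrode arrangement. Without a reference, the working potential depends on the counter reaction and the state of the gold, and gold oxide slows tripropylamine oxidation. But the current comes overwhelmingly from the 30 mM amine and the electrode surfaces, so nanomolar ruthenium hardly alters it. With the same activation, pulse history and solution, standards and unknowns experience the same drive. Chip differences should mainly add scatter.

Then I wonder about pH, since 30 mM tripropylamine added as free base would overwhelm 10 mM phosphate. That could change brightness considerably, but it would do so equally in every tube made from the same batch. I'd adjust the pH after adding the amine and use that batch throughout, leaving little room for bias.

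Finally, subtracting the pre-pulse background removes dark signal and stray light, but leaves the weak emission that tripropylamine can generate during the pulse. My blanks capture that. It could flatten the curve near 1 pM, but 10 nM is four decades higher, and the blank would have to be both unusually bright and variable to matter there. The unknowns also sit two decades below the top standard. I'd fit the well-behaved region on log axes or with suitable weighting, using standards bracketing 10 nM, so that neither extreme controls the result.

I therefore expect the concentration read from the curve to match the true concentration in the measured drop, within calibration and chip-to-chip error, with no systematic shift in either direction. A reading of 10 nM means about 10 nM, and the only correction needed is for any dilution made when putting the unknown into the assay buffer.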